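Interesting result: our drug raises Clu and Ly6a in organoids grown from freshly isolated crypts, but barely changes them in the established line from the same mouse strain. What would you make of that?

My best guess is that the drug amplifies an injury response already under way. Crypt isolation transiently activates YAP and the fetal-like program, so fresh cultures may be primed in a way that a settled line isn't. Splitting also activates YAP for roughly three days, so check when each culture was dosed. I'd consider the explanations in this order.

1. The drug needs that priming. If so, the line should respond when dosed a day after dissociation, perhaps only alongside a low dose of PGE2, around 10 to 100 nM. By day three, a drug that sustains YAP may have little to act on, even though PGE2 itself still works.
2. Fresh preparations carry stromal or immune cells that supply the signal, often prostaglandin. Loss of the effect with sorted EpCAM-positive cells or a COX-2 inhibitor would support this.
3. The line already expresses both genes highly, through drift or Wnt-rich medium, leaving little room to rise. Matching the medium or thawing an early passage should help.
4. The drug is stressing fragile crypts, which induces both genes. Check viability and try lower doses.

Start by comparing vehicle expression in your existing data, since a high baseline in the line points to the third explanation. Not every drug needs early dosing, so compare day one with day three addition in the line, using equal exposures and age-matched vehicle controls. Then follow crypts from three mice through passages zero, one and three beside the line, matching gut region, medium and dosing time. Add Anxa1, Ccn2 and Lgr5 to the qPCR, with full-dose PGE2 as a positive control.

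If fresh dissociation restores the response, you may have a drug that acts selectively on injured epithelium, which is worth testing in regrowth after irradiation.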